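Two cysteines placed about four ångströms apart allow a chemical crosslinker to fasten an enzyme in its active shape. They can probably also bond spontaneously, so some enzyme is fastened before treatment. If half is, crosslinking can at most double the activity, however powerful fastening really is. Any ratio understates an effect when its denominator already contains that effect.

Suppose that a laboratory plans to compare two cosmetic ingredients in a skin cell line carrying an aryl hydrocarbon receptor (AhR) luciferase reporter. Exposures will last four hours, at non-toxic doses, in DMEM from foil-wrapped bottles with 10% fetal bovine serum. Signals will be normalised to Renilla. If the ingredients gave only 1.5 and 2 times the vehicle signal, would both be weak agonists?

These figures are ratios to a control containing dozens of substances, and if any of them supplies the same stimulus, both ratios are pulled towards one. Vehicle wells would then resemble the supposedly unfastened enzyme, with the medium switching on the receptor ahead of treatment. Strong agonists could be labelled weak. Because this source lies outside the cells, it can be removed by changing the fluid.

In HepG2 reporters, light-protected DMEM can exceed phosphate-buffered saline (PBS) by roughly 200–300-fold, and bovine serum cancels an unpredictable share of that signal. Skin cells may differ, so withhold judgement until vehicle has been compared in medium, PBS and pure adult human serum on several days, with and without 10 µM CH-223191, an AhR antagonist. If the medium gives a high, blockable signal, rinse and repeat the four-hour exposure in warm calcium- and magnesium-free PBS, and separately in human serum. State the fluid with each result, because the stronger ingredient in one can be the weaker in the other.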